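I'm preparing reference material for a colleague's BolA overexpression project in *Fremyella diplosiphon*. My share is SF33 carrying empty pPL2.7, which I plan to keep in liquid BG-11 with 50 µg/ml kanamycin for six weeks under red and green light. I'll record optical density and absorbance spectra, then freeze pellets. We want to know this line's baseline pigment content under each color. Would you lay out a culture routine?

Your planned 50 µg/ml is right for these flasks. Kanamycin needs special handling when *F. diplosiphon* carries pPL2.7GW expressing bolA from the apcA promoter, since those cells lyse at ordinary doses, sometimes only after several subcultures. Your line holds empty pPL2.7, and SF33 with that plasmid tolerates the full dose. Reducing it would weaken selection for no benefit.

1. Prepare your usual buffered BG-11 and let it cool after autoclaving. Add 1 ml of a sterile 50 mg/ml kanamycin stock per liter.

2. Grow a starter from the verified stock. Put the host, plasmid and dose on the label so that it can't be confused with your colleague's lines.

3. Inoculate at least three flasks per light color at the same starting density. Match photon flux, temperature and shaking, so that color is the only intended difference.

4. Follow growth at 750 nm, where the pigments absorb little. Mix each sample just before reading, because filaments settle.

5. Subculture on a regular schedule into fresh medium with the same antibiotic concentration. Transfer before the cultures become dense enough to shade themselves heavily, and make your normal contamination checks.

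6. Let pigmentation stabilize under each color, then collect spectra at comparable densities. Expect more phycoerythrin in green light and more phycocyanin in red light.

7. Harvest equal amounts of biomass, remove the medium and freeze the pellets promptly, away from light. Record the growth conditions with each tube so that your colleague knows what the baseline represents.

8. Express pigment content per unit biomass, and report the mean and spread for each color, treating each flask as one replicate.

Make up the medium at 50 µg/ml and keep it there for all six weeks.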